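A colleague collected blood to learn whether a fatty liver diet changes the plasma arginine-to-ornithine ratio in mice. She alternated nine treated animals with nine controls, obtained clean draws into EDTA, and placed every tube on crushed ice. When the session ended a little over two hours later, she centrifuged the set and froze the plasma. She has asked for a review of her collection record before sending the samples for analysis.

The weak point is the time these samples spent as whole blood. Despite ice and good bleeding technique, she should be prepared for some to read below 20 µM arginine and above 150 µM ornithine. The probable cause is arginase acting after collection, which lowers her numerator while raising her denominator.

Alternating the animals balanced the waiting times, but it may not have balanced the damage. Liver injury raises plasma arginase, so treated samples could change faster and mimic a diet effect. Alanine aminotransferase and arginase measurements would help reveal that risk, though normal results would not clear the samples.

She should repeat the collection with a centrifuge at the bench, spinning each tube straight away and quick-freezing the plasma. It should then stay at −80°C and be deproteinized promptly when thawed.

This artifact rests on preliminary evidence, and its dependence on diet is unknown. To use her existing samples, she would need to show, with split blood from several mice per group, that her longest hold changes little compared with immediate separation. No single correction factor will serve.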